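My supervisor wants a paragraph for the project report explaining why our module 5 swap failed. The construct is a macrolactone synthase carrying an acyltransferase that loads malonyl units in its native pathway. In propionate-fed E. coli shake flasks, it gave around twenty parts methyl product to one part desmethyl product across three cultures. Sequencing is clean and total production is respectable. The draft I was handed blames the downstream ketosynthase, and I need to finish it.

A mixture like this forms as the module draws on whichever extenders the cell offers. Ours offered plenty of methylmalonyl-CoA from propionate and probably very little malonyl-CoA, especially in stationary phase. Since the product ratio is approximately selectivity multiplied by the supply ratio, twenty to one does not show that the swap failed. I will write "undetermined" and propose a fair test.

That means adding Rhizobium trifolii matC for malonate uptake and matB for conversion to malonyl-CoA. At OD600 0.6 in rich defined medium, I will cool the flasks to 18 °C and supply 0.1 mM IPTG with 20 mM each of propionate and neutralized sodium malonate. They will run for six days beside controls missing the genes, the malonate or both.

I will report each titre and the molar ratio, looking for a real desmethyl gain that requires both additions. A hundredfold swing would reverse our verdict, although I cannot assume this domain will respond that strongly. If little changes even though LC-MS confirms more malonyl-CoA, the ketosynthase becomes worth investigating.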